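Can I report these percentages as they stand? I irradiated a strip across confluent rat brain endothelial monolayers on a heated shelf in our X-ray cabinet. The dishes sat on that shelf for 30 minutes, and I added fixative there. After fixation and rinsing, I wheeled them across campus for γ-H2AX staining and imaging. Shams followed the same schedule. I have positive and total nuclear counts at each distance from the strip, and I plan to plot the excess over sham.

**Best answer:** Profiles like yours arise when irradiated cells signal to their neighbours, which appear to regenerate the message and send it onward. Moving living cultures can lower distant damage, probably by diluting the messengers just above the cells. That concern applies between irradiation and fixation.

Your cells stayed warm and still throughout that interval. By the time they crossed campus they were fixed, with no signalling left to disturb. Go ahead and calculate 100 × positive nuclei / total nuclei at each distance, subtract the sham percentage, and report the result as your 30-minute profile.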